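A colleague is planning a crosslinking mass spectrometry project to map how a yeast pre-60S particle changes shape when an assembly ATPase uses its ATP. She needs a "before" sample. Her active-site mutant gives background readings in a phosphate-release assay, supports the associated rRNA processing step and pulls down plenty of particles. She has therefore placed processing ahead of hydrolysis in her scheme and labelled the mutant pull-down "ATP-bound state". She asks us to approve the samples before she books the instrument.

The booking should wait, because the "before" sample could be an "after" sample. A mutant that cleaves ATP once and cannot let go of the products gives almost no free phosphate, yet may drive a step needed once per particle. It may also stay stuck there, which would explain the generous yield. The crosslinks would then be assigned to the wrong state, and the proposed order of events would have no support.

Begin by reviewing the evidence for inactivity. Here it is phosphate release alone, which cannot exclude retained products.

The deciding measurement is the nucleotide in the complex. If a good map is available, fit both ATP and ADP with retained phosphate, including a phosphorylated residue where plausible. Otherwise, load the mutant onto precursor particles with alpha-labelled ATP under single-turnover conditions, denature everything and count total ADP against a control lacking the enzyme. Substantial ADP formation would undermine her label.

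She can obtain those precursors by depleting a component required for processing, then testing whether adding it back restores the reaction. Her present pull-down may contain mostly processed RNA.

To order the events, she should give wild-type and mutant reactions buffer, ATP or AMP-PNP, starting at 1 mM nucleotide for one hour, and score mature/(mature + precursor) against buffer. RNAs of nearly equal length need oligonucleotide-directed RNase H trimming and a denaturing gel. Processing with AMP-PNP would favour her idea that binding is enough. A negative result would leave the order unresolved, because analogues are imperfect substitutes.

Finally, she should blot for the ATPase on recovered particles, normalising to a core large-subunit protein. Enrichment on processed particles would suggest that she has been collecting a complex unable to dissociate.

Until then, the sample should be called "mutant-bound particles", and the scheme should claim only that processing seems not to need repeated turnover.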